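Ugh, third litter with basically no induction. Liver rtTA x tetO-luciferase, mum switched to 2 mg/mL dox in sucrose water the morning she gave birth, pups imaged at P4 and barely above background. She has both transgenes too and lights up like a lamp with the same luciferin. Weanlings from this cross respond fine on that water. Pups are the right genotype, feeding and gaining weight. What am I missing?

Most likely the pups aren't getting enough dox through the milk. Mum's signal only proves her own exposure, and weanlings drink the water directly.

Inject a few pups with dox (try 100 mg/kg intraperitoneally, 10 µL/g of 10 mg/mL in sterile saline, protocol permitting) and image 24 hours later beside uninjected littermates. Give each pup fresh luciferin at 150 mg/kg, imaging serially for 20 minutes.

- If they light up, it's delivery. Inject future litters at P0 and keep mum on dox from then. One dose may not last to P4, so pilot repeats every day or two if the signal fades. Or start mum around E16 if prenatal induction is acceptable.
- If they stay dark, suspect the driver, since some liver promoters are weak in newborns. Compare liver rtTA mRNA at P4 and weaning. If it's low, induce later or change driver.

Assay luciferase in lysate from those livers too, which exposes any luciferin delivery problem.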